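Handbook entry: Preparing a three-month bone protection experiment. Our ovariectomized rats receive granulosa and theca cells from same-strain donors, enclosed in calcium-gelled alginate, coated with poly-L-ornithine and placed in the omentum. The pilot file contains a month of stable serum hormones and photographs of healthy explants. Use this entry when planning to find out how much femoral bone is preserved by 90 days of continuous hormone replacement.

Serum hormone readings come from cells working inside a gel that may change after the pilot ends. With calcium gels, estradiol can start falling around days 40-60, although it stays above untreated levels. Steady progesterone, suppressed FSH and LH, intact capsules, viable cells and scant fibrosis can all accompany that fall. Poor bone protection could then be blamed on a treatment the rats only partly received.

1. Assay estradiol weekly through day 90, alongside the other hormones. This matters most because labs' results differ for unknown reasons. Coated omental capsules can fade, while uncoated subcutaneous beads can last twelve weeks.

2. Consider adding a strontium chloride group, otherwise identical to the calcium group. Strontium may prevent both the decline and visible calcification, though evidence is thin. Choose its concentration by piloting integrity, viability and secretion.

3. Include ovary-intact rats as the normal reference, and give ovariectomized controls empty capsules made with each crosslinker. Strontium itself affects bone and could be mistaken for a hormone benefit.

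4. Calculate retained estradiol as R = (T90 − C90)/(T30 − C30), where T and C are treated and empty-capsule means on those days. Subtraction removes background, so stable output gives about one.

5. Compare within-rat slopes after day 40 between crosslinkers. Protect the sampling slots on days 60-90, when separation should be clearest.

6. Stain early and late explants with von Kossa, since appearance alone cannot confirm mineral.

7. If estradiol alone falls, suspect the gel before luteinization. Deposits and decline confined to calcium implicate it, although calcification is an unproven cause and stiffness could matter. If both groups decline or progesterone rises, investigate cell loss, oxygen supply and luteinization.

Interpret the femurs against the measured estradiol curve. Retest before extending this guidance past 90 days or to other sites, cells or mismatched donors.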